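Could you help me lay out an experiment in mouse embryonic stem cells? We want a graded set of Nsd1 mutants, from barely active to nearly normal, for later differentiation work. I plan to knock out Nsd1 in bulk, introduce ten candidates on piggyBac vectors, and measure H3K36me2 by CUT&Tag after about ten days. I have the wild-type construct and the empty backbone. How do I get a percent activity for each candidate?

Build one more construct first, a catalytically dead Nsd1, because your barely active candidates depend most on where zero lies. In bulk EZH2-knockout human K562 cells, empty vector gives more H3K27me3 CUT&Tag signal than a dead rescue. That may not carry over to Nsd1 in stem cells, but a similar gap could make you discard the weak mutants you want.

1. Put the dead allele in the same backbone and run it alongside the empty backbone, wild type and all ten candidates.
2. Match expression across the rescues and harvest on the same day. Check that the proteins are intact and associate normally with their partners before treating signal as activity.
3. Normalize H3K36me2 the same way in every arm, then compute 100 × (candidate − dead)/(wild type − dead).
4. Score the empty backbone by that formula as well, using replicates to judge whether it exceeds zero.
5. If the baselines match, use whichever you prefer. If the backbone is higher, choose your graded set from the scores zeroed on dead Nsd1, and list the backbone's value with them.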